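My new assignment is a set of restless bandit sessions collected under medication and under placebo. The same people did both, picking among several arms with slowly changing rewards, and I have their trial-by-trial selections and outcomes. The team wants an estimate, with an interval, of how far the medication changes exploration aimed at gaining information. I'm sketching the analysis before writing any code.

Above all, I need to separate exploration from lingering repetition. A one-trial stickiness term leaves older habits looking like uncertainty aversion, so medication that reduces them could disguise falling exploration.

I'll initialize every arm's history H at zero each session, then nudge it by α(selected − H) after each trial, coding selected as 1 or 0. My softmax takes β(μ + φU + ρH), where μ is Kalman-learned value and U tentatively counts different arms sampled since this one.

All four parameters, including ρ and probit α, need hierarchical medication shifts. I'll trust φ's shift once simulated habit-only changes fail to move it.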